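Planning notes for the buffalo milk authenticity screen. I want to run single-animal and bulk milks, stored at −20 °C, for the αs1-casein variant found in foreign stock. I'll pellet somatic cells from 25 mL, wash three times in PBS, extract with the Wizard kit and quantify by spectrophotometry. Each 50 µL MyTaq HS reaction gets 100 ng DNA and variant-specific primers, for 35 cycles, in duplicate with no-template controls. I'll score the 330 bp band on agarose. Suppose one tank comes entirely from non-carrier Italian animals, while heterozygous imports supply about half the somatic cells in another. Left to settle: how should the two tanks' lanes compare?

The comparison depends mostly on how many variant copies reach the tube. If heterozygous imports supply half the cells, about a quarter of the alleles in that tank are variant. At roughly 6 pg per diploid cell, 100 ng represents about 16,000 cells and therefore around 8,000 variant copies, which is ample for 35 cycles.

Freezing will rupture some somatic cells, so you may lose DNA in the washes, and bacterial DNA or residual protein can inflate the absorbance reading. Those losses should affect carrier and non-carrier cells alike, though, and you would need to fall short by roughly a hundredfold or more before the band was threatened. That is unlikely with a reasonable pellet from 25 mL, and washing and extraction should remove most of the fat and calcium that inhibit PCR.

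The other consideration is whether the primers could extend on wild-type DNA. MyTaq HS does not proofread, so it preserves a discriminating 3′ mismatch. A weakly discriminating primer might leave a faint product after 35 cycles, but properly designed variant-specific primers should not approach the signal from thousands of matched copies, and your non-carrier tank will show this directly.

You should see a clear 330 bp band in both duplicates from the tank containing imports, and no band from the Italian tank or the no-template controls. Score it as presence or absence, because near the PCR plateau the mixed tank may look as bright as a single heterozygous animal.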